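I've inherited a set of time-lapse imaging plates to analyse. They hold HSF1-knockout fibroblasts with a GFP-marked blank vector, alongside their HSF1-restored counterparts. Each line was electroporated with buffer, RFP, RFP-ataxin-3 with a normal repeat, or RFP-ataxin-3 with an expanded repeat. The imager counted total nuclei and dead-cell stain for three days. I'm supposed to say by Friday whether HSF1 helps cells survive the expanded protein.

Most people would plot expanded-repeat survival over normal-repeat survival. But cells short of chaperones may die from making the normal protein, or just RFP on top of GFP. Both terms would shrink together, making the knockout look as robust as the rescue.

So at each time point I'll divide every construct's live fraction, controls included, by that line's buffer-electroporated value. Only a control that stays near one in both lines can serve as a denominator. Otherwise I'll keep the buffer baseline and draw all three curves for each line.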